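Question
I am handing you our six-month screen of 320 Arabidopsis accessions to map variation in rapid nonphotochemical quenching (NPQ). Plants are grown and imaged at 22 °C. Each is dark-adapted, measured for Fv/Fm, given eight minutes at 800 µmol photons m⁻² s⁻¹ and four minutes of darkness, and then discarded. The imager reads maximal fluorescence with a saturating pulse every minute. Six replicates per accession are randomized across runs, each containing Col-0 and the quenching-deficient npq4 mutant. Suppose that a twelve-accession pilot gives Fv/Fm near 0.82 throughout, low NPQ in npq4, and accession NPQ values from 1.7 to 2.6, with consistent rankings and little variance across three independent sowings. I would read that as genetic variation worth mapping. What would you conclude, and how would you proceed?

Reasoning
The pilot spread of 1.7 to 2.6 is large relative to the variation between sowings, and the rankings repeat. That points to inherited differences, although a repeatable measurement could still reflect something other than rapid quenching.

Pre-existing stress could depress the starting maximal fluorescence and distort every NPQ value calculated from it. Uniform Fv/Fm near 0.82 argues against this. Carryover from earlier light treatments is excluded because each plant is measured once, and growth and imaging share a temperature, so no thermal transfer confounds the comparison.

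Pulses a minute apart would poorly resolve the first seconds of induction or relaxation. They are adequate for the amplitude reached over eight minutes, however, and that schedule already separates the accessions. More frequent pulses could themselves disturb recovery in darkness.

Slower processes deserve more thought. Photoinhibition lowers maximal fluorescence, and it is established plant physiology that blue light triggers chloroplast avoidance, which can mimic quenching by reducing absorption. Both occur in npq4, however, so its low NPQ suggests that they contribute little under this exposure. The mutant represents only one genetic background, but these minor components would have to vary greatly to explain a spread of 0.9. The four dark minutes also already record how much quenching reverses rapidly in every plant, so discarding the plants does not lose that distinction.

Drift over six months could masquerade as genotype if accessions were measured in groups. Here the replicates are randomized across runs, both reference lines appear in every run, and three independent sowings agree. Nothing in the pilot suggests a batch effect that this design could not handle.

The variation is very likely genetic and worth mapping. Whether 320 accessions will resolve individual loci depends on allele frequencies and effect sizes, which twelve accessions cannot reveal and further piloting would not settle. The full screen should go ahead as designed.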